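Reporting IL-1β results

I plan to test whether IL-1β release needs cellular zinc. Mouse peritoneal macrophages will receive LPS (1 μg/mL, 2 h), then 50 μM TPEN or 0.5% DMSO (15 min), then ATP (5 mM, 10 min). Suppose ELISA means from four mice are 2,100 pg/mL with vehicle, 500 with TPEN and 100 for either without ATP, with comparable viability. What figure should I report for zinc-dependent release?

Start by subtracting the 100 pg/mL released without ATP. That leaves an ATP-evoked release of 2,000 pg/mL with vehicle and 400 pg/mL with TPEN, a difference of 1,600 pg/mL. Using the raw totals would give 76% inhibition, but would include background that TPEN does not affect.

TPEN can kill cells, but toxicity would have to disable most of them to explain this drop. That is unlikely with a 25-minute exposure, comparable viability and unchanged basal release. Adding it after priming also leaves little time for the precursor pool to change. TPEN binds iron and copper as well, so the identity of the metal is an inference. Readily exchangeable zinc is the likeliest target over such a short treatment, and this affects the wording more than the number.

Report that 50 µM TPEN reduced ATP-evoked IL-1β release by 80%, or 1,600 pg/mL, over 10 minutes, consistent with a requirement for cellular zinc. Describe this as the TPEN-sensitive fraction under these conditions, since the remaining 20% could reflect incomplete chelation and need not be zinc-independent.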